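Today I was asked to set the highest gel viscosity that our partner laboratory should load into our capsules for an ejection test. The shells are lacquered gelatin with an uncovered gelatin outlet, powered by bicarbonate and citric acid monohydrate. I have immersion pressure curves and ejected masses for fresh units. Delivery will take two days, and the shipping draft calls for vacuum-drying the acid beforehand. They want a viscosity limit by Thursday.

Any limit I give depends on the pressure available when the outlet opens, and my curves describe undried acid. That acid carries water which helps the reaction along. With it removed, gas comes more slowly, and the soaking gelatin probably has time to lose strength. I could be specifying a gel for capsules with under half the pressure I assumed.

So I will amend the shipping draft first. We will retain the monohydrate, do all mixing and sealing at 15–19% relative humidity, and heat-seal foil pouches containing that air. The parcel should travel at room temperature without desiccant, as cold or desiccated shells turn brittle. I will warn our partners about slower firing.

If they need steady timing and hence dried acid, the body and outlet will need an enteric coat, with 30 minutes in simulated gastric fluid to pressurize before intestinal fluid. That design would need its own ejection measurements.

The support for all this is slim. I will compare five fresh capsules with five held for two days, and base the viscosity limit on what stored ones can expel.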